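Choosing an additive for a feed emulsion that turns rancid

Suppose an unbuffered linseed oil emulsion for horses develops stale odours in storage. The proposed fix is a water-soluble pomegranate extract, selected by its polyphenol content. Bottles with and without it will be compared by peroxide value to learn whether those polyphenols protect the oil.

A polyphenol assay does not tell you what the whole powder does to pH. In milk-free margarine, a commercial green tea extract drives the water from about pH 8 to about 4, well beyond what its catechins explain. Treat the pomegranate product's pH as unknown, since any shift would add a second variable to your test. Dissolve it at its working concentration in the emulsion's own water phase and measure against that phase alone. Bring an extract-free control to the same pH, and assess protection against those bottles.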